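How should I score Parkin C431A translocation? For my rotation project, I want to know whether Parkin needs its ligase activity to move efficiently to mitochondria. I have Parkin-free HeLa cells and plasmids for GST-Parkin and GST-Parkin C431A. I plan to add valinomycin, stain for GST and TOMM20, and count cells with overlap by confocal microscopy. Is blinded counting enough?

The overlap you would count arises when Parkin docks on phospho-ubiquitin. Wild type then deposits more ubiquitin, PINK1 phosphorylates it, and more Parkin arrives. C431A lacks this amplification, yet on dimeric GST it still accumulates, as it does on the oligomeric Ash tag. Even blinded counting could therefore tell you, wrongly, that activity hardly matters. The rescue requires the phospho-ubiquitin binding site, and the leading guess is that the tags work by associating with themselves.

Move both inserts into a vector carrying only HA, or into an EGFP vector. Either leaves the mutant's weaker recruitment visible. Give 10 μM valinomycin for 3 hours, keep DMSO coverslips for both constructs, and score cells of similar brightness.

If you need GST for something else, you can put both GST constructs beside the HA pair. With both wild types recruiting well, clearly better recruitment of GST-C431A than HA-C431A shows masking, though not how it happens. For your actual question, base the answer on HA wild type versus HA-C431A.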